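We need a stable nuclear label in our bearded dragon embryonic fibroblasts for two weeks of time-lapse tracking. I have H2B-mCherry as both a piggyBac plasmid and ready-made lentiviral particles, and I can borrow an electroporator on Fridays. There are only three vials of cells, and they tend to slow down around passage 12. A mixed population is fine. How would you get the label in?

I'd try the lentivirus first, since it's ready and costs few cells. Use MOI 10 with 4 µg/mL polybrene for 12 to 20 hours at 37°C, then refeed and return to the usual temperature, as these vectors can work poorly in cool cultures. Heat tolerance varies, so warm a vector-free well too. Score at five to seven days.

If labelling is poor, electroporate the piggyBac plasmid. You'll also need a transposase plasmid.

- For either route, thaw one vial early in the week, expand at the usual temperature and refreeze some.
- If electroporating, try three pulse settings on Friday, using about 5 µg DNA per million cells at 3:1 transposon to transposase. For square waves in 2 mm cuvettes, start around 100, 150 and 200 V for 5 ms.
- Judge piggyBac labelling after 10 to 14 days, once transient expression fades. Either way, enrich only if too few nuclei are trackable, then freeze some and image by passage 9 or 10.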